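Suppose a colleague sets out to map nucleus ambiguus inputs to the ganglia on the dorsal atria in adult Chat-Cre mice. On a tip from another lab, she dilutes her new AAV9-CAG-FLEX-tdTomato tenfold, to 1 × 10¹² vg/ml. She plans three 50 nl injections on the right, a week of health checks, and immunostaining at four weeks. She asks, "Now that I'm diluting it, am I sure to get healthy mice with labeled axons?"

No, although she has picked a sensible starting dose. The labeling is on firm ground, since this vector at that dilution does reveal axons in immunostained cardiac ganglia. The health benefit has not been demonstrated. Experience at the bench is that AAV in the ventrolateral medulla can cause sudden toxicity two to three weeks after injection. Concentration may play a part, but so might the construct or a contaminant.

The main flaw in her plan is therefore the single week of observation, which ends before the trouble would begin. She should track weight, breathing and activity daily for all four weeks, with humane endpoints in place.

She should also confirm the lot's measured titer and begin with just a few Cre-positive mice, staining the medulla along with the heart. Delayed illness or missing neurons would call for a smaller dose, a new lot or another promoter. Unlabeled ganglia in healthy mice would call for a look at placement and staining before any increase. With healthy mice and labeled ganglia, she should go on to the full map.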